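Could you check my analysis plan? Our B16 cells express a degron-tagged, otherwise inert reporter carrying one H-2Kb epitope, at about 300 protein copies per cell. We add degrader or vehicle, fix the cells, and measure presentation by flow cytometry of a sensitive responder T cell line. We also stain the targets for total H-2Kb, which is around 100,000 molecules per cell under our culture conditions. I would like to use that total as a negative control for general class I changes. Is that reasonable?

Yes, use it as planned. The presenting allotype's total becomes a poor negative control when a degrader rapidly destroys an abundant, stable protein with a strong epitope. The released peptides can then relieve a limited supply and add class I molecules to the surface.

Your reporter is present at only about 300 copies per cell. Even if every copy yielded a surface complex, emptying that pool would add about 0.3% to total H-2Kb, and real processing is far less efficient. Sensitive T cells may notice a few extra complexes, but your total stain will not.

Compare degrader with vehicle at several times between about 30 minutes and a day, and confirm that the reporter is degraded. Include parental cells to establish background T cell activation, and untagged reporter to confirm dependence on the tag. Report background-subtracted responses beside total H-2Kb.

Increased activation with a flat total supports a specific gain in presentation. If the total shifts clearly, investigate staining variation or a general drug effect, as you normally would.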